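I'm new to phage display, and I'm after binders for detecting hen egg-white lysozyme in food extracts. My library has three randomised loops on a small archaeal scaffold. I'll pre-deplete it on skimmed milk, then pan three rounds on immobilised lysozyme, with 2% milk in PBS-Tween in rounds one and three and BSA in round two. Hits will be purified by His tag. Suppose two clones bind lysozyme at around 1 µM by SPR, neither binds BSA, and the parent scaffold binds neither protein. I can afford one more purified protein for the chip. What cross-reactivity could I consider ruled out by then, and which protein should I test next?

SPR records material accumulating on a protein-coated surface. You want to know whether a clone will pick out lysozyme among everything in a food extract, so it helps to ask what else could produce the same signal.

The negative BSA result argues against general stickiness and albumin binding. The negative parent scaffold suggests that binding depends on the selected loops, rather than on the framework or a shared His tag. However, lysozyme is strongly positive at neutral pH and BSA is negative, so acidic loops might simply favour positive proteins. That makes an unrelated basic protein a reasonable candidate. Other egg proteins are less pressing, since they were not deliberately present during selection and do not resemble lysozyme.

Milk seems already covered, because you deplete on it and include it in two rounds. But milk is a mixture dominated by caseins, and a milk-coated surface may display little of its whey proteins. One of these, alpha-lactalbumin, is a relative of lysozyme with the same fold. Could a clone recognising both survive? Two percent milk powder supplies roughly 0.2 to 0.3 mg/mL alpha-lactalbumin, or 15 to 20 µM. In solution during panning, that should compete substantially against a clone binding it at 1 µM. Still, weaker binding could escape, processing may have unfolded some of it, and densely immobilised lysozyme can favour rebinding. Competition lowers the odds without measuring either clone's specificity.

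Even weak recognition would matter, because dairy ingredients can supply far more alpha-lactalbumin than the trace lysozyme you are seeking. That combination of resemblance and abundance makes it more relevant to your samples than a generic basic protein.

Consider only appreciable BSA binding ruled out, at the concentrations tested. Put purified bovine alpha-lactalbumin, in its native calcium-bound form, on the chip next, and test both clones up to tens of micromolar. Cross-reactivity is a risk rather than my expectation, but I am fairly confident this is the most useful remaining test.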